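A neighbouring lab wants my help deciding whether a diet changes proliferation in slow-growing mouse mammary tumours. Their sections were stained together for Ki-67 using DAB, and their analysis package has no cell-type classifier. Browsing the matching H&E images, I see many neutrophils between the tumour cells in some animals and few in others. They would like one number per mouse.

I need to see whether those neutrophils are beige on the immunostain. Weak nonspecific staining would let a dietary effect on inflammation pass for extra proliferation, even in counts per area. In that case, each mouse's number will be strongly positive nuclei per mm² of tumour, with the intensity cutoff tuned to omit neutrophils and keep unmistakably labelled tumour nuclei. This sacrifices pale cycling cells, so I will save every class count. Its specificity is unproven, and cytokeratin/Ki-67 double labelling would test it. If the neutrophils are unstained, I expect dilution instead and less benefit.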